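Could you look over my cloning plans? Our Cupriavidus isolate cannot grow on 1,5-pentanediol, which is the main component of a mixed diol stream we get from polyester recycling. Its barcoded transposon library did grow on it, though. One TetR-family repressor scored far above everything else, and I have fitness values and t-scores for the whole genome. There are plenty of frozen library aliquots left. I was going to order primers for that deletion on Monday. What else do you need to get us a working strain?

Order those primers, but plan for three strains: that deletion, a second repressor deletion, and the double.

Your score is roughly log2(final abundance/initial abundance) relative to a typical gene. Against a pool that mostly cannot divide, a barely growing mutant looks spectacular. Another repressor may still be holding back part of the pathway, and with one insertion per cell you never tested removing both.

1. Run the library on pentanediol, a control such as succinate, and relatives such as butanediol, hexanediol, and glutarate. Include compounds the parent uses well and ones it uses poorly.

2. Collect all regulators with pentanediol fitness above 1 and a t-score above 4, however small they look beside your TetR hit.

3. Move up those that score strongly on a relative but not on succinate.

4. Check their neighboring operons and the targets of their homologs. An enriched regulator beside catabolic genes depleted in the same condition probably represses them. Seek a pair covering complementary steps, such as alcohol oxidation and breakdown of the resulting acid.

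5. Assign those steps using substrates the parent grows on, since one dominant mutant can mute enzyme scores on pentanediol.

6. Construct both in-frame singles and the double in the same round. This matters most, because both singles could fail while the double grows well. Leave unsupported hits for later.

7. Run replicated growth curves of all three and the wild type on pentanediol and each relative. Choose by lag, rate, and final density, watching for lost performance on other diols.

8. Measure depletion of each diol in your stream. Retain the sole-carbon tests, since one diol may induce the enzymes for another.

Deletions can only release enzymes your isolate already encodes. Support for pairing is thin and the mechanism unconfirmed, so let the curves decide, and use a single if it does equally well.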